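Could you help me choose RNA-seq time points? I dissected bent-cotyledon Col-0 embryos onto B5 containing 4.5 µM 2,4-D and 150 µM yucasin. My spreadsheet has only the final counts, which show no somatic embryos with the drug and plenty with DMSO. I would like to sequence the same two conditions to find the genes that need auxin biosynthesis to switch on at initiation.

Hold off on the libraries, because you could be sequencing dying tissue. Plating freshly dissected embryos onto yucasin can kill them all, even when DMSO controls thrive, so your zero does not yet show blocked initiation.

Repeat the culture with one day on yucasin-free induction medium, then transfer both groups, one to yucasin and one to matched DMSO. Score survival and growth separately from embryo yield. If the treated explants stay alive and form fewer embryos, sample across days 5–9, the window in which embryo identity normally becomes detectable.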